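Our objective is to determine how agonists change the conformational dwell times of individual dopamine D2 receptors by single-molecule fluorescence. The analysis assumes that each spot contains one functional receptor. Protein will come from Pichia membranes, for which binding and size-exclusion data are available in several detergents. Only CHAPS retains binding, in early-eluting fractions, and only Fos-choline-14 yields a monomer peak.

Dwell-time analysis will begin only once monomer fractions demonstrably bind ligand. To obtain them, we will solubilize in 0.25% Fos-choline-14 supplemented with 0.1% CHAPS (w/v) and purify with both at 0.1%. Fos-choline-14 will not be reduced further, because a seemingly gentler, CHAPS-dominated buffer favors oligomers and would place several receptors in one spot. With Fos-choline-14 micelles present, CHAPS can maintain binding well under its own micelle threshold of approximately 0.5%. Since this formulation is borrowed from a single receptor, MT1, we will also confirm particle size by negative-stain microscopy.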